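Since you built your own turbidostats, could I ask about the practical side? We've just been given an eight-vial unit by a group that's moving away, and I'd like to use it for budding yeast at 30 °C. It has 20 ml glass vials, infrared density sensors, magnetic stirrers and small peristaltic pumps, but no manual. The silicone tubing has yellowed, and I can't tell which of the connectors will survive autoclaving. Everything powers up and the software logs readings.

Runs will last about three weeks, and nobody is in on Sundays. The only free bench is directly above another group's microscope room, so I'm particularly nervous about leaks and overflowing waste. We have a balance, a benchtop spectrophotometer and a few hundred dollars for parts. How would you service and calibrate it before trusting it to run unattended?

I'd replace the whole fluid path and spend the remaining money on leak protection.

1. Fit new silicone tubing, matching the pump tubing dimensions, and replace unknown connectors with autoclavable polypropylene or PVDF. Discard chipped vials.
2. Stand everything, including bottles, in trays that can hold all the liquid, with electronics raised. Add a leak sensor that cuts pump power independently of the software and alerts your phone.
3. Calibrate each pump by weighing three timed water deliveries. Set the outlet needle at 15 ml and make outflow faster than inflow.
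4. Calibrate each sensor against your spectrophotometer using stirred yeast dilutions from OD600 0.05 to 1. Mark each vial's position and orientation.
5. Check for 30 °C inside filled vials.
6. Make the vented waste container larger than the total medium supply. Eight 15 ml cultures doubling every 90 minutes use about 1.3 litres daily, so 5 litres of medium and a 10 litre waste container cover a weekend.
7. Run water for 48 hours, then block an outlet, crash the software and cut power. Inflow must stop safely. Keep reservoirs below the vials to prevent siphoning.
8. Autoclave the fluid path, run sterile medium for three days, then try yeast during the week.

During real runs, swap vials at least weekly, because wall growth distorts readings and can cause continuous pumping.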